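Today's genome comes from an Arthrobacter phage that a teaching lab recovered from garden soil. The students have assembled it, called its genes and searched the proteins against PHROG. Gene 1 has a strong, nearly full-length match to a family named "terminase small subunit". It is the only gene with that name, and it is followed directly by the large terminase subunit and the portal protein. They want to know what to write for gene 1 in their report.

They should write "terminase small subunit". Let us see why that is safe.

A family's name can be wrong however well a protein matches it, because the score measures only resemblance. You suspect this when a normally single role appears twice and one copy sits among genes for another process. That happens with phrog_800 in Kuttervirus. The September 2021 release calls it a small terminase, yet it lies far from the usual terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Together, those clues justify overriding the name.

Our students have just one candidate, and it sits beside the large subunit, where we expect it. There is no conflict to resolve, so they can finish the annotation in the ordinary way.

First, they record the family match. For a profile built with HHblits against UniRef30 and compared with PHROG, reasonable cutoffs are a probability of at least 80% and an E-value of at most 1e-4.

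Second, they note that the role occurs once in the genome, which their table already shows.

Third, they include gene 1 with all the other profiles in the routine pdb70 search, considering hits with probability above 80% and an E-value below 1e-3. They read the coverage too, since one small shared domain cannot rename a whole protein.

Fourth, they describe the neighborhood. Small subunit, large subunit and portal form a familiar group for packaging DNA into the head, and they can expect the same order in related phages.

Finally, they keep the label and cite the family number and database release. Replacing it would require structure and context to agree on some other function, and here the context supports packaging. Like any assignment from sequence, this one is a prediction, but it needs no special investigation. On to gene 2.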